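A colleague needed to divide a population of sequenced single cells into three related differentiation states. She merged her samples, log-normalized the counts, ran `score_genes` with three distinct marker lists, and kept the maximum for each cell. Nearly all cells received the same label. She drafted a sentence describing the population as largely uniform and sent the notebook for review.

A marker's measured expression reflects both its usual abundance and a change due to cell state, and between related states that change is small. Controls must therefore cancel abundance accurately. Those in `score_genes` often fail for highly expressed markers, because the highest of its 25 bins groups genes of very different abundance. Even disjoint lists end up shifted by different amounts, which could explain the apparent uniformity.

She should hold that sentence and rescore with Adjusted Neighborhood Scoring. Using the merged cells, she should order genes by average expression and strike any markers among the 50 highest. With the current signature removed from that order, each marker's controls become the run of 100 adjacent genes whose average lies closest to its own. She should subtract the control mean from each marker in every cell, average across the signature, and take the maximum again. Simply sampling the whole bin would leave the mismatch intact.

The new scores should center near zero. Because centered scores can divide even a uniform population, she should also inspect them in independently defined groups before claiming that all three states occur.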